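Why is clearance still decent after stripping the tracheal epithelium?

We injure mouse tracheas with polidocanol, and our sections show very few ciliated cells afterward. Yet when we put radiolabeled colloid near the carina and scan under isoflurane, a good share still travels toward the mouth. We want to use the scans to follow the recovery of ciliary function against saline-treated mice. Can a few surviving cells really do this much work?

Your mice are probably moving the tracer by breathing. Even quiet expiration pushes mucus mouthward, so expect perhaps half of normal clearance with no ciliated cells. You can't subtract this as background, because airflow adds little while cilia work and takes over when they don't.

Use a separate terminal cohort for each recovery time. Give a ketamine/xylazine overdose, confirm death and proceed at once, with the airways intact and the body level at 37°C. Place subcutaneous alignment markers, then slowly deliver about 150 nL (10 µCi) of technetium-99m sulfur colloid near the carina. Start a 15-minute scan within about 30 seconds, excluding the stomach.

Plot 100 × (1 − remaining/initial counts), fit the early straight portion, usually five minutes, and report 100 × injured slope/saline slope. Both groups must be measured after euthanasia.

This rests on one laboratory's work, and findings elsewhere vary. Verify that your saline mice keep close to their live rate while fully stripped mice drop to about zero. Intermediate values aren't proven to be proportional to ciliary recovery.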